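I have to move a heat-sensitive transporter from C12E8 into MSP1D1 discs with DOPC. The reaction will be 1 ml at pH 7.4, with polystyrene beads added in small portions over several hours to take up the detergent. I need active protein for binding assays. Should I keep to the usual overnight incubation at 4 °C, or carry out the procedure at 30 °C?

Gelling of the lipid is no worry, as DOPC stays fluid below zero. Still, cold self-assembly makes me pause, because it can go badly when the solubiliser vanishes faster than the components can rearrange.

That is the probable trouble with methyl-β-cyclodextrin. It captures detergent quickly, and even fluid DOPC gives fewer, less uniform discs unless it is assembled briefly at about 30 °C before chilling.

But that explanation needs rapid removal, and my beads will draw the detergent down over hours. Slow, cold removal is an established way to make discs, and the cyclodextrin problem is no argument against it. Heating for that long would only endanger the transporter. I'll add the beads as planned, rotate overnight at 4 °C, separate them off, and then spin the sample and run the column cold.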